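A detector established on one variety of something can be blind to the others. That connects both things I've been reading. Standard markers for livestock-associated Staphylococcus aureus CC398 identify the lineage common in Europe and North America. A separate animal lineage in China lacks them and gets labelled human, so the livestock tally comes out short.

Then there is RNA cleavage mapping in a Bacillus mutant. The library accepts only monophosphate ends. Certain cuts leave hydroxyls, which stay invisible until something unidentified removes two nucleotides, and the cut is then misplaced. In each case an unfamiliar form gets a confident, wrong description.

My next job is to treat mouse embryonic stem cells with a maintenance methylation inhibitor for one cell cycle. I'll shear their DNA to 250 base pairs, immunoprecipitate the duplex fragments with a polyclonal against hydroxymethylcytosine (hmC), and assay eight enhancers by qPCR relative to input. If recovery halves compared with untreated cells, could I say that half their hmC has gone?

My treatment could change the target's form as well as its amount. New strands will stay largely unmethylated, leaving more of the inherited hmC opposite plain C instead of methylcytosine (mC). That pairing could be my overlooked lineage, or my hydroxyl end. Some real loss is plausible, but I might overstate it.

The resemblance is only in the logic. The specific, unexplained fact is that one polyclonal binds short hmC/mC and hmC/hmC duplexes but scarcely binds hmC/C, even with plenty of antibody. It hardly binds mC/mC either, so our specificity control wouldn't alert me. That is thin evidence, but such an antibody would probably undercount in genomic DNA too.

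So I couldn't claim a halving. I'll titrate our lot against matched hmC/mC and hmC/C probes at about 0.75 nM, alongside mC/mC, and compare fractions shifted. For the enhancers, I'll fully denature both samples before immunoprecipitation and include IgG controls, giving up pairing information to measure hmC whatever its former partner.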